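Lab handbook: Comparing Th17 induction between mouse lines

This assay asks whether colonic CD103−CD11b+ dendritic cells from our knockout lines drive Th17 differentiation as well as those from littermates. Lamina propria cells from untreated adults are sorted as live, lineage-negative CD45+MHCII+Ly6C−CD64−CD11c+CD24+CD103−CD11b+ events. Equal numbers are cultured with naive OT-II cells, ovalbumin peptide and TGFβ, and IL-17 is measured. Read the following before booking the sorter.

1. Stain CD14 and CD26 as well. About 30% of this gate is CD14+, including both dendritic cells (DCs) and macrophages that escape exclusion by CD64, F4/80, CD88 or CX3CR1.
2. Keep CD14 out of the dump, because dumping it discards Th17-inducing DCs.
3. Plot CD14 against CD26 and remove CD14+CD26− cells. These macrophages induce Th17 cells poorly, so a line carrying more of them could appear to have defective DCs.
4. Collect CD14−CD26+ and CD14+CD26+ DCs separately and plate equal numbers, so that genotypes are compared subset by subset.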